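A pharmaceutical chemist would naturally assume that a precipitate is amorphous if one band in its Raman spectrum matches the melted drug. Yet an unfamiliar crystal form can have a band in the same place, so crystals get counted as disordered material.

A plant geneticist likewise takes a PCR product of the right length as evidence of an intact gene. When insertions interrupt both copies, however, the primers may amplify an equally long stretch of a related gene. Each worker has identified something by one number that something else shares.

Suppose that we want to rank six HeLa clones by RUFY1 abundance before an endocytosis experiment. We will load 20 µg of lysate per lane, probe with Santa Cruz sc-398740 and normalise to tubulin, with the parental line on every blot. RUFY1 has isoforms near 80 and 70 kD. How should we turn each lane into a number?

Here too, position offers a ready name for a signal without proving its source.

| Case | Evidence | Assumed source | Other source |
|---|---|---|---|
| Drug | Raman position | Amorphous material | Another crystal |
| Plant | Product length | Intact gene | Related gene |
| Blot | 70 kD band | Short RUFY1 | Cross-reacting protein |

Including a foreign band would overstate abundance. If constant, it would make the clones look too alike, and if variable, it could reorder them.

The independent test for a blot is knockdown. With sc-398740 in HeLa, only the 80 kD band falls, while the 70 kD band persists and is non-specific. Box the upper band alone, running the gel longer if the two touch, and take background from an area clear of both. Normalise to tubulin and then to the parental mean. Present the ranking as one of long-isoform RUFY1, since total RUFY1 has not been measured.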